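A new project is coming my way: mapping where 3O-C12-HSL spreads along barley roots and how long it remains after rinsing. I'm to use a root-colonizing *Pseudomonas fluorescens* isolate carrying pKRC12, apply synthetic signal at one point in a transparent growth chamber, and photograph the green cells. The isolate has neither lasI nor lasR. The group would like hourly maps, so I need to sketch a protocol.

It's tempting to read green as signal present and dark as signal absent. In *P. aeruginosa* PUPa3, both readings can be wrong. The plasmid's Plac-lasR supplies no detectable receptor activity there, and induced cells stay fluorescent for hours after signal is removed. The picture varies between laboratories, and mine is another species, so I'll take the PUPa3 precautions as my starting point and test them off the plant.

1. I need to know whether my isolate can respond. I'll grow it beside PUPa3 ΔlasI, which retains chromosomal lasR, both carrying the reporter. Each gets signal or solvent, with fluorescence and OD followed for at least six hours.

2. If only the ΔlasI control responds, I'll sequence the cassette. Damage and poor lac promoter activity are both candidates, and darkness alone proves neither. If the sequence is sound, a promoter validated in my isolate is the next thing to try.

3. I need my own working range. I'll use half-log steps from 1 nM to 10 µM, going higher if the curve is still climbing, and then add doses around the midpoint. The 20 nM midpoint for PUPa3 is a model estimate for one setup, so I won't borrow it.

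4. I need to allow for late responders. Low doses cross an ON threshold later in PUPa3, and a similar lag here would make the signal's reach look too short. I'll image for six hours or more, recording intensity, fraction ON and growth.

5. I need the actual reset time. I'll wash cells from low and high doses into signal-free growth medium and follow them to baseline, then repeat that on roots. A GFP half-life won't capture a dose-dependent delay before fading.

I'll start mapping once the isolate passes the response test. If its reset takes longer than an hour, I'll present the images as maps of recent exposure and measure remaining signal in timed chamber samples, using fresh ΔlasI reporter cells in plates.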